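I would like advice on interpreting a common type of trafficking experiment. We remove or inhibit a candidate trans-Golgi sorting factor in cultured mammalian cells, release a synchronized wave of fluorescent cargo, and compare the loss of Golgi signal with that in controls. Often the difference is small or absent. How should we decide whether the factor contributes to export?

Golgi fluorescence falls whenever cargo leaves, whether or not it was sorted. After loss of BIG1/2 or AP-1, microtubule-dependent tubules can keep removing it, making a substantial defect look small or invisible.

Use four groups: control and perturbed cells, each with and without nocodazole. Maintain 10 µM from four hours before release, and verify dispersed stacks and continued export in controls. Follow all marker-defined stacks for two hours, assessing arrival separately.

Obtain τ by fitting F(t) = A·exp(−t/τ) + C after the peak, or state the retained fraction if there is no decline. If τ(perturbed)/τ(control) is reproducibly greater in nocodazole, suspect a microtubule-dependent bypass.

Next, inspect the carriers in cells that still have microtubules. Surplus tubules containing two cargoes that usually travel apart suggest a sorting failure, whatever the exit speed.

A defect in nocodazole demonstrates a role in microtubule-independent export but cannot quantify the normal contribution. Support comes largely from HeLa cells, and other factors may not be masked, so let these comparisons decide each case.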